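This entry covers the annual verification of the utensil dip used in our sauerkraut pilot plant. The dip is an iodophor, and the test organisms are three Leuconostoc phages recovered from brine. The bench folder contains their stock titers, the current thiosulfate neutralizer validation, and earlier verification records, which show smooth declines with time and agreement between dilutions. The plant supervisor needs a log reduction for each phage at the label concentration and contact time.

Use the standard endpoint calculation. It can mislead when a sanitizer gathers infectious phages into clusters that each form one plaque, as polymeric biguanide can. Such products need comparisons across times and dilutions before any figure is issued. This dip is an iodophor, a chemistry that gives consistent curves, and its records fit that pattern. No aggregation workup is needed.

1. Prepare fresh dip so that the final mixture will be at label strength. Available iodine falls on standing, so an old solution may understate performance.
2. Set up each phage at no less than 10⁷ PFU/mL, with brine residue representative of rinsed utensils. The high titer leaves room to measure four logs, and the residue matters because organic matter consumes iodine.
3. Prepare a matching tube with water in place of dip. This accounts for losses caused by handling alone.
4. At the label contact time, dilute each mixture 50-fold into the validated neutralizer. Do this promptly, because any delay lengthens the exposure.
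5. Plate the neutralized sample and its tenfold dilutions with the host, treating all tubes identically. A series makes it likely that one plate will be countable. Plate a total of 1 mL of the undiluted sample across several plates if few survivors are expected.
6. Calculate PFU/mL as plaques × 50 ÷ (mL plated × dilution). The factor of 50 corrects for neutralization.
7. Calculate log₁₀(control titer ÷ treated titer). If no plaques appear, substitute the detection limit and report a lower bound, because blank plates cannot establish zero survivors.
8. Complete three independent trials and list the results by isolate. Related phages can differ by several logs, so pooling them could hide a tolerant one.

Record the values as log inactivation, and pass the dip if every isolate is reduced by at least four logs.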